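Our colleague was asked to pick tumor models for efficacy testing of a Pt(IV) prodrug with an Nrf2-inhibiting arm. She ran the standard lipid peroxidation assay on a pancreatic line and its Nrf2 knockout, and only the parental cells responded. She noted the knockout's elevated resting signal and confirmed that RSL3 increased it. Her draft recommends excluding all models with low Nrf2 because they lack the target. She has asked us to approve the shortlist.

Measure uptake and release in both lines before excluding any model. Across a time course, quantify whole-cell platinum and the fraction of it bound to DNA. Similar totals with a smaller bound fraction in the knockout point to impaired activation. If both measures agree between lines, her target explanation gains support.

This matters because Nrf2 sustains the reductants that unlock Pt(IV). Her knockout may have held unactivated drug, a possibility that its resting signal and RSL3 response leave open. In that case, she could be rejecting low-Nrf2 tumors that activate the compound well and would respond.

She should also add dose-matched free cisplatin, inhibitor, and their combination. Cisplatin requires no reductive step, so activity in the knockout would cast suspicion on prodrug delivery.

Ranking models by glutathione would be no shortcut, since protein cysteines can carry out the reduction. Laboratories have reached different answers on this, and she can check her compound by repeating the platinum measurements in parental cells after buthionine sulfoximine. The shortlist should stay provisional meanwhile.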